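An unexpected patch of density in a protein crystal is easily mistaken for a bound drug fragment. Screening software flags whatever differs from the average crystal, including loops that wander when the protein's helper molecule is missing. Wherever being different is enough to count as a find, routine variation can swell the tally.

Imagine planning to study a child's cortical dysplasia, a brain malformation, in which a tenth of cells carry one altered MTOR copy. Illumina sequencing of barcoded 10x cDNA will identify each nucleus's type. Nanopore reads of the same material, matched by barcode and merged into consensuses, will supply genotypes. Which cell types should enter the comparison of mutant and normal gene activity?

That choice depends on trusting scattered exceptions, which noise can also produce. Normal nuclei stand in for the empty crystals, and spurious molecules, possibly created during copying or tag reading, for the wandering loops. The mechanisms are unrelated, but this genotyping can likewise overcount severalfold, inviting comparisons in cell types with no mutants at all.

Crystals can be improved by adding the helper molecule. These reads instead need corroboration. Make a strict set in which every molecule's barcode and unique identifying tag also appear in the Illumina data for MTOR. Roughly 5–10% of genotyped nuclei should be called mutant. Let this set choose the cell types, then use the larger, barcode-only set to compare activity within them. Should microglia, the brain's resident immune cells, still appear mutant, examine their DNA before dropping them, because laboratories disagree about their status.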